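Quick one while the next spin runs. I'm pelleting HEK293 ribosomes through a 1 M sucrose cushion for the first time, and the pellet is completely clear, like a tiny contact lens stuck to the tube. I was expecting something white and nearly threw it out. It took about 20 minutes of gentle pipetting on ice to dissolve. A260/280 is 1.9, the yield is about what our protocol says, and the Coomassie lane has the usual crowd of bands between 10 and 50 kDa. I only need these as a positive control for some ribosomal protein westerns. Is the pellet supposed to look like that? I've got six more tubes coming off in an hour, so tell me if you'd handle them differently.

Yes, that's exactly how a clean ribosome pellet should look. They are clear and glassy, and 20 minutes to dissolve is normal. Your A260/280, yield and band pattern all fit, so I'd treat the next six the same way, with a few conveniences:

- Circle the expected pellet position as each tube comes out, remove the supernatant promptly and drain briefly upside down.
- Add buffer to all six and leave them covered on ice for 30 to 60 minutes, or gently shaking in the cold room. They'll need much less pipetting after a soak.
- Pool them, clear for 5 minutes at top speed in a cold microfuge, and measure A260 so you have one consistent batch.
- Snap freeze small aliquots for storage at minus 80 °C, and heat some in sample buffer now as a ready-to-load control.

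For the westerns, 0.5 to 1 µg of protein per lane is a good starting point. Use a 12 to 15% gel and a 0.2 µm membrane, since the smallest ribosomal proteins can pass through during transfer.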